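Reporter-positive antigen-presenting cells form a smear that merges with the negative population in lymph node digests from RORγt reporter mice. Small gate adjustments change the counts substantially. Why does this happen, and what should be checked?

Most likely, dim reporter expression is overlapping with myeloid autofluorescence. Your gate then sits on the tail of a much larger negative population, so small shifts move many events. The quickest check is an age-matched wild-type node, digested and stained identically. If it has the same smear, background is responsible.

I'd check these in order:

- Plot the reporter against an empty neighboring channel. Autofluorescent cells lie diagonally and can be gated out, helped by CD64 exclusion or spectral autofluorescence extraction.
- Compare stained and unstained wild-type cells. Extra width after staining suggests spillover, so check compensation using the actual fluorescent protein and move bright neighboring dyes.
- Look for dead cells and T cell or ILC3 conjugates using viability, singlet, TCRβ and CXCR6 gates. Shorten digestion if viability is poor.
- Confirm that ILC3s are clearly positive. If they are dim too, check detector gain and run unfixed cells, since fixation can weaken fluorescence.

A remaining smear found only in reporter mice probably reflects real low expression. Thetis cell subset I (TC I) expresses so little RORγt that it extends well into the negative population. Count these as lineage-negative, CXCR6-negative, MHCII-high, NCAM1+ cells regardless of reporter. Outside two-week-old mesenteric nodes, validate that gate with Aire staining or sequencing.

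For the other populations, fix the threshold per run, for example at the 99.9th percentile of matching wild-type cells, subtract that background, and check that your conclusion survives slightly tighter and looser gates. If it doesn't, quantify with intracellular RORγt and subset markers instead, though the antibody is also likely to miss many TC I.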